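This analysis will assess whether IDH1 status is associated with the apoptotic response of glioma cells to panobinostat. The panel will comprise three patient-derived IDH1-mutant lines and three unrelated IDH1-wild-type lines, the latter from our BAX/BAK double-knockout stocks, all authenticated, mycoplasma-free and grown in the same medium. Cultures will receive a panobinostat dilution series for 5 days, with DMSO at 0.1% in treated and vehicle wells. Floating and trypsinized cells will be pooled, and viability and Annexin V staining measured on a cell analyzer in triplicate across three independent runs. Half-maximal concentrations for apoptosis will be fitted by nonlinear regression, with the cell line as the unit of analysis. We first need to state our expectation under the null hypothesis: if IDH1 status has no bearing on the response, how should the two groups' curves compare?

The curves should differ even under the null: the mutant lines should show dose-dependent apoptosis, while the wild-type curves stay much flatter, possibly with no half-maximal concentration to fit. Every wild-type line lacks BAX and BAK, which are required for the mitochondrial apoptosis through which panobinostat largely kills. Their viability may still fall through arrest or other forms of death. General fragility of the mutant lines could widen the gap, but the knockout alone is enough to create it. Because it coincides completely with IDH1 status, no analysis can separate the two. We will therefore substitute wild-type lines with intact BAX and BAK, and only then expect overlapping curves under the null.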